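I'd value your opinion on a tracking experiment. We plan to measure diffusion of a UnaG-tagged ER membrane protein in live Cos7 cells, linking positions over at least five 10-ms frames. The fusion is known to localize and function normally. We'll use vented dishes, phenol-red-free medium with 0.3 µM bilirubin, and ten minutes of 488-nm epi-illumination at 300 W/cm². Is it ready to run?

A tag that disturbs its protein is the first thing most reviewers would raise, but yours is already known to behave normally.

Consider instead that a track can last only as long as its emitter does. If emission ends by light-driven oxidation, the oxygen supply limits the length of every observation. Sustained light with oxygen can also damage the specimen, probably through reactive by-products.

Your vented dishes keep the medium close to air saturation, where UnaG stays on for about 33 ms at this intensity. That is roughly three frames, so most tracks will fail your cutoff. Prolonged illumination also freezes unprotected cells, so later tracks could describe diffusion in an injured ER.

Change the medium first, to one containing an oxygen scavenger as well as bilirubin. UnaG still blinks in it, but stays on for about 170 ms, or some seventeen frames. You gain more photons per track, and spots that are easier to detect. Cos7 cells are protected too, surviving over three hours after up to 15 minutes of this light.

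Use phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% glucose. Add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin just before starting. Since survival doesn't guarantee normal diffusion, compare early and late tracks, which should agree.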